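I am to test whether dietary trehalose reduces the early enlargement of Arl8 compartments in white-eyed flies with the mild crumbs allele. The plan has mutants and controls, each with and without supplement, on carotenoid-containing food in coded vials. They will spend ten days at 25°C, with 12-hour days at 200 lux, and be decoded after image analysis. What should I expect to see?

Wishful scoring is the usual danger in a treatment test, but the codes take care of that. What bothers me is that I must induce the abnormality before I can treat it, and the inducing step is feeble. If untreated animals are never pushed beyond what they can handle, even an excellent remedy has nothing to correct.

This enlargement is induced by light, probably through the rhodopsin sent for disposal. I can't be certain that 200 lux fails, but it is roughly tenfold below the established setting. So I expect four similar groups, from which I might call trehalose useless or, looking only at treated mutants and controls, call it a cure.

I'll raise the daytime level to 2,100–2,500 lux at the vials and keep the 12-hour nights completely dark. These mutant retinas stay intact for ten days on that cycle, so the duration can stand. I'll dissect all groups together, about six hours into the day, and check for Arl8 rows in controls and sound rhabdomeres in mutants. Only once untreated mutants show larger, brighter compartments than controls will I judge the supplement.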